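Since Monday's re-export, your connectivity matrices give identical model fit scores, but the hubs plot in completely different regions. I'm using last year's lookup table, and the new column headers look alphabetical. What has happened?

The re-export has almost certainly sorted the regions alphabetically, while your lookup table still assumes the old atlas order. Reordering rows and columns together leaves the network intact, so scores based on distributions of degree, clustering or betweenness stay identical, but each hub is plotted at another region's coordinates.

To confirm and fix it:

- Take one subject and reorder both axes of the new matrix by the lookup table's region names. In pandas, use `df.loc[names, names]`, first assigning the column headers as the index if the rows are unlabelled. The result should equal the old export exactly.
- If the names don't match, look for changed hemisphere prefixes, capitalisation or duplicates. Numbered labels also sort as text, putting 10 before 2.
- If the names match but the values don't, compare each region's total connection weight across exports. The same totals under different names suggest that the headers were sorted separately from the data, so export again with explicit region IDs.

Without an old export, check that the reordered matrix is symmetric and that its strongest connections mostly join nearby regions.

Your fits probably don't need repeating, since a mismatched distance matrix would have changed any score involving edge length. Do redo anything since Monday that matched regions by position, including regional statistics and averages mixing old and new files, and join by name from now on.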